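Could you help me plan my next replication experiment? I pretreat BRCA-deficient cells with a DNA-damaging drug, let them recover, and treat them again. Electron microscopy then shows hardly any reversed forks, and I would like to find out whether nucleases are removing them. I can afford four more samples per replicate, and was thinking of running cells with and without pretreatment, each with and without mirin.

Spend those samples on deficient and matched proficient cells, each challenged with or without pretreatment, and leave mirin out. It suppresses visible gaps behind forks and may push repriming forks to reverse, so recovery could occur without any prior degradation. Proficient cells protect reversed forks, making a decline there evidence of reduced formation. Replicate well, because that decline may be modest.

Test degradation separately on fibers, using the challenge alone as your positive control. If pretreated deficient cells keep their tracts while pretreated proficient cells lose reversal, favor reduced formation, remembering that fibers miss short resection.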